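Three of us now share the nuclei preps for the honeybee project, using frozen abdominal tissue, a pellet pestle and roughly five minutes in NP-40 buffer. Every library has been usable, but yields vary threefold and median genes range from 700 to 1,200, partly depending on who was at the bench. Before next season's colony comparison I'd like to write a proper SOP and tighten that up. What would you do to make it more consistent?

I'd standardise the pestle step and the lysis time first, since those are the likeliest sources of operator differences. The chemistry already works, so build the SOP around whoever gets the best data. Watch each other do one prep, because the important differences are often unwritten.

1. Define the input. Fix bee age or task, tissue mass and dissection, especially whether gut and venom sac are removed. Variable gut contents could explain much of the spread, and removal is easiest before freezing.

2. Specify homogenisation. Use one tube and pestle type, a fixed ratio such as 20 to 30 mg per mL, and a counted number of strokes, perhaps ten to fifteen. If operators still differ, switch to a glass Dounce, removing cuticle first.

3. Time the lysis exactly. Start when buffer touches the frozen tissue and stop at five minutes with at least five volumes of cold wash buffer. Handle only two samples at once.

4. Share reagents. Aliquot one buffer batch, adding NP-40 from a 10% stock and RNase inhibitor on the day. Wash in 1% BSA with 0.2 U/µL inhibitor.

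5. Fix the cleanup. Use the same strainer and a swinging bucket at 500 g for five minutes at 4°C, or your proven setting. Remove the fat layer first and leave 50 µL above the pellet.

6. Count and load consistently. Use DAPI, photograph each prep, load equal numbers and record nuclei per milligram and time to loading.

Before the season, have everyone process two or three aliquots of one pooled frozen powder, which separates operator effects from bee variation. Yields within about 1.5-fold would be a reasonable target. Compare genes at equal reads per nucleus, since sequencing depth alone may explain part of your range.

Most importantly, spread every colony across operators and days, and include operator in the analysis, so remaining differences cannot masquerade as colony effects.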